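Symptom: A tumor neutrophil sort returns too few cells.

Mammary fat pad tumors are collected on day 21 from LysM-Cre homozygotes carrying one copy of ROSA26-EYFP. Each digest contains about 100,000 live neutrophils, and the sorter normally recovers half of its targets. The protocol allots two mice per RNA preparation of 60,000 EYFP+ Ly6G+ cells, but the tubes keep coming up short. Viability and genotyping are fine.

Likely cause: The protocol assumes the 60–80% labeling typical of healthy blood or spleen. Tumor neutrophils may be only about 20% positive despite homozygous Cre, and tumor monocytes, macrophages and CD11b+ dendritic cells about 50%. Reports vary between labs, so confirm this locally.

Remedy:

1. Gate live CD45+ CD11b+ Ly6G+ cells before looking at EYFP. Read the positive fraction against a Cre-negative tumor-bearing control, for each genotype on day 21.
2. Examine blood and lung from the same mice. Expect higher labeling in lung neutrophils. Nearly complete alveolar macrophage labeling rules out a failed driver or reporter.
3. Recalculate yield as live target cells × labeled fraction × recovery. Until you have your own fraction, use 100,000 × 0.2 × 0.5 = 10,000 cells per mouse. Each preparation then needs six mice.
4. Test genomic recombination in sorted positive and negative cells to separate an unrecombined reporter from a dim one.

If you want RNA representing all tumor neutrophils, drop the EYFP gate, because the labeled minority may be atypical.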